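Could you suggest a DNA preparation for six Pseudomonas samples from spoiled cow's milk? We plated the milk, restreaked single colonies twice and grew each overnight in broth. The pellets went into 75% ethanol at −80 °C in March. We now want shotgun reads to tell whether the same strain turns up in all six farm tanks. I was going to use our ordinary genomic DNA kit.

DNA extracted directly from milk typically gives over 95% host reads, because each animal cell holds far more DNA than a bacterium. When scarce bacteria must be found against that background, selective host lysis is the better starting point, and it can work even after ethanol storage.

Your tubes, however, hold cultures grown from restreaked colonies. The cow's cells were left behind during plating, so there is no host DNA to remove. Depletion would only add cost and a chance of losing material. Go ahead with your ordinary kit.

1. Thaw the tubes, spin down the cells and remove all the ethanol.
2. Extract total DNA using the kit's directions for Gram-negative bacteria, and include a blank.
3. Measure the DNA and prepare standard shotgun libraries.
4. Aim for about 50-fold coverage. The bases required equal genome size times coverage, so a 6.5 Mb genome needs about 325 Mb.
5. Confirm each species, map isolates of the same species to a close reference, and count SNP differences at positions covered in all of them.

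Nearly identical genomes would support a shared strain.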